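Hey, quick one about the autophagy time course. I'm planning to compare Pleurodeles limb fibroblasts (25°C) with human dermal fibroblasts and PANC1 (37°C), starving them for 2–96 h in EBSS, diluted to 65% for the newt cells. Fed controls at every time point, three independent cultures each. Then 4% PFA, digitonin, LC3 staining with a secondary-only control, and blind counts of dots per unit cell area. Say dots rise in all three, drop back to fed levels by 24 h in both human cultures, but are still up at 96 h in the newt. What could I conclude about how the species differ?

Your fed controls correct for each culture's baseline, but they don't correct for how quickly it moves through starvation, and the newt cells are 12°C cooler. If the relevant processes slow roughly two- to threefold per 10°C, that gives about a 2.3- to 3.7-fold difference. A response that ends at 24 h in human cells could then last roughly 55–90 h from temperature alone. Your last time point barely clears that range, and amphibian cells may also use up their reserves more slowly. Temperature might not explain everything, especially if the human response ends well before 24 h, but it is about the size of the effect you want to interpret.

Dot counts also reflect the balance of formation and clearance. Persistent dots could mean continued autophagy or slow lysosomal disposal, which cooling can itself cause. Likewise, the human cells could return to fed counts while still turning autophagosomes over rapidly. Those opposite readings can't be separated by LC3 staining alone.

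Diluting EBSS is appropriate for newt osmolarity, though it also lowers glucose and bicarbonate. Both solutions still lack amino acids, so I would expect this to matter less, provided the CO2 is set to give the right pH.

You could conclude that LC3 dots stay elevated longer in these newt cells at 25°C than in these human cells at 37°C. You couldn't yet conclude that newts sustain autophagy longer because of a species difference in regulation, since the same response running more slowly could look like this. I would extend the newt series to 8–10 days with viability checks, add short bafilomycin pulses at early and late times to measure flux, and compare the two fibroblast types near 30°C if both stay healthy there. Persistent newt flux at a shared temperature would make a much stronger case.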